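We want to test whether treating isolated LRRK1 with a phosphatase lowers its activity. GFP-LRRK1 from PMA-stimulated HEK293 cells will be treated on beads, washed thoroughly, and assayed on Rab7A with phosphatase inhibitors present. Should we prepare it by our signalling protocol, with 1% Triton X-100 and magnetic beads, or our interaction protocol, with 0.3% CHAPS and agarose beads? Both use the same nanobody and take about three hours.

Phosphatase carrying over and stripping Rab7A is the first thing most people would raise, but your washes and inhibitors address that.

I'd think more about the starting material, since you hope to measure a fall in activity in something already exposed to an extraction. That earlier step can itself take activity away while leaving the protein in place, and you can then only measure a fall in what remains. If your mock-treated LRRK1 starts near background, the phosphatase will seem to do little, and you could wrongly decide that the kinase doesn't depend on its phosphates.

The detergent therefore decides it, and I'd take the interaction protocol. LRRK1 captured from 1% Triton is plentiful but weakly active. In 0.3% CHAPS, or 1% digitonin, a similar amount is captured with activity nearer that of recombinant protein, possibly because a multimer stays together. Check that neither your washes nor the phosphatase buffer contains Triton, and confirm that mock-treated beads stand well above a kinase-inactive control. Your signalling protocol is still the one for verifying stimulation by a cellular phospho-Rab7A blot on spare dishes, as CHAPS releases about 50% less Rab7A.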